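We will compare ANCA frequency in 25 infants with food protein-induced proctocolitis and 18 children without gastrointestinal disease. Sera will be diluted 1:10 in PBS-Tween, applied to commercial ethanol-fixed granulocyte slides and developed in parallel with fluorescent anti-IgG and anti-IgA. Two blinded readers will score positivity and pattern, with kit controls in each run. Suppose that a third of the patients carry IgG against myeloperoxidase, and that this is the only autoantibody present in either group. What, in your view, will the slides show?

The pattern follows from the fixative. Ethanol permeabilises the granules, allowing the strongly cationic myeloperoxidase to migrate towards the negatively charged nucleus, so antibodies against it stain around the nuclear lobes. Antinuclear antibodies can mimic this appearance, which would ordinarily raise the question of adding formalin-fixed cells or HEp-2 slides. Here, however, anti-myeloperoxidase is the only autoantibody present, so there is nothing to confuse it with. A 1:10 dilution in PBS-Tween is a usual screening condition for commercial slides, and the kit controls and blinded readers should distinguish faint background from true staining. A class-specific anti-IgA conjugate will not detect the bound IgG.

With anti-IgG, about 8 of the 25 patients should therefore show perinuclear (P-ANCA) staining, while the remaining patients and all 18 controls should be negative. The anti-IgA slides should be negative in both groups.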